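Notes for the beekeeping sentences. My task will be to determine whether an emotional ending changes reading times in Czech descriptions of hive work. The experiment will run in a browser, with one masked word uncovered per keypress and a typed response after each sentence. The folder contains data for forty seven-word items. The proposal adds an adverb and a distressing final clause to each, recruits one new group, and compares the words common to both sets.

What would I see if emotion did nothing? In online Czech reading with this display and typed responses, lengthened-sentence groups spend around a quarter less time on the common words. So the folder can't be my baseline. I also can't blame length outright, since that gap is known only across groups tested at different times.

I need a pilot with no distressing content. I'll randomize people in the same week to short or long items, keeping trial counts, fillers and question types fixed. I'll drop words that end either version or come straight after an insertion. I mustn't subtract personal baseline speeds, because that would erase the group difference.

The model is log(time) ~ length * trial + (1 | participant) + (1 | item), plus supported random slopes. With trial standardized and short and long coded −0.5 and +0.5, the length coefficient b gives a percentage change of 100 × (exp(b) − 1).

An interval excluding any worthwhile difference would let me run short controls concurrently, but small pilots rarely manage that. Failing it, I'll first try calm endings of matching length, collected together with the distressing ones.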